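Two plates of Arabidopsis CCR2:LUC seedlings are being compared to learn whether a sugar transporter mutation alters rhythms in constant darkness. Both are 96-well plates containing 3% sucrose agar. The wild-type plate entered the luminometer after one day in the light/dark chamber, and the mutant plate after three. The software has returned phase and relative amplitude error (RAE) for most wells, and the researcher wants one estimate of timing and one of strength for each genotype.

Repeat the recording with both genotypes starting at dusk on their transfer day, and include unfitted seedlings in the strength score.

To see why, let d be the number of light/dark cycles spent in wells. For d from zero to three, observed phase ≈ baseline phase + kd, where k is about one hour per cycle. Subtracting gives:

Observed difference ≈ genetic difference + k × (mutant d − wild-type d).

Here the schedule contributes about two hours. Matching d removes that term if both genotypes respond alike. Damping also grows with d, so zero is the best shared value. Simply subtracting two hours is unsafe because k rests on limited evidence. Check it using age-matched controls at each d.

As damping pushes oscillations toward the noise, RAE approaches 1 and fits begin to fail. The worst traces thus leave the average. With n fitted seedlings whose RAEs sum to S, and F failures, S/n can stay low while the population deteriorates. Assigning each failure 1 gives:

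Inclusive mean RAE = (S + F) / (n + F).

Report this alongside the failure percentage, fitting identical windows of at least three cycles.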